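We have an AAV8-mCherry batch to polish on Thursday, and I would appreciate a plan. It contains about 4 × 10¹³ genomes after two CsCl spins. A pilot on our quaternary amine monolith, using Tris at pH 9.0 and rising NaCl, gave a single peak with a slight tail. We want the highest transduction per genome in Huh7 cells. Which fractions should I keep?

Add 10 mM MgCl₂ to buffers A and B before choosing any fractions. The customary 2 mM is untested for AAV8. Both spins will have retained full capsids with externalized VP1 N-termini, and without magnesium these overlap your product too much for a tail cut to work.

Repeat the pilot, running to roughly 250 mM NaCl. Keep the main full peak, set aside the peak that follows it, and neutralize straight away. Support for the late particles' lower potency is limited, so compare both in Huh7 at several matched genome doses. Anticipate gaining about a fifth at most.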